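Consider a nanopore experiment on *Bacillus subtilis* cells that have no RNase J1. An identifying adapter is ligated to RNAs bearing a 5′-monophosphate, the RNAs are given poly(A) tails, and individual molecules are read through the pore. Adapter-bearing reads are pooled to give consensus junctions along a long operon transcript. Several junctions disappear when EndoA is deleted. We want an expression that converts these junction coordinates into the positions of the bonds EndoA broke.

Let c be the first nucleotide after a cut, with coordinates increasing downstream.

EndoA produces a fragment starting at c with a 5′-hydroxyl. Ligation requires a monophosphate, so the expected junction count at c is near zero, whichever sequencer follows.

In these cells, an unidentified activity removes two nucleotides, exposing a monophosphate. The first visible junction is thus p = c + 2, which gives

**c = p − 2.**

Setting c = p, as normally works for the monophosphate products of RNases Y and III, would misplace the cut by two nucleotides.

Trimming can recur, adding junctions at c + 4 and beyond. Apply the subtraction to the first junction of a cluster, since correcting each separately would invent extra cuts.

Test the result by treating RNA with kinase before ligation, which should add a junction at c. The upstream fragment, dephosphorylated and mapped in a strain lacking the four known 3′ exonucleases, should end at c − 1.

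The trimmed fraction is unknown, and the relation needs fresh verification in wild-type cells or other species.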